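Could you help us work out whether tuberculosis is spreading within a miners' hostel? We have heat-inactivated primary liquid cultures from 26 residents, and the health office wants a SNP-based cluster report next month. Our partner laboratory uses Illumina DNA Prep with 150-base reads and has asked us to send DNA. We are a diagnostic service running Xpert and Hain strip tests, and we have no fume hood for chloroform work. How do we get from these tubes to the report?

SNP distances come from reads, and those reads exist only if enzymes can tag and amplify your extracted DNA. Failed libraries remove residents from the comparison, while shallow ones hide differences between them. Settle the extraction first.

If your strip tests use GenoLyse, you already have a good candidate. You may hear that its alkali leaves DNA single-stranded and useless for tagmentation. Nevertheless, after precipitation and bead clean-up it can deliver mapping and depth similar to CTAB. Avoid your Xpert sample buffer, because its extracts can look plentiful and still produce no usable library.

1. Choose several cultures for a pilot, including your weakest, and keep some cells in reserve. Support for this route is limited, and its failure rate is unknown.
2. Give the cells a saline wash and DNase treatment to cut down foreign DNA.
3. Carry out GenoLyse extraction with the 95°C incubation extended to ten minutes, followed by a ten-minute spin at 21,000 × g.
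4. Transfer 190 µL of supernatant into 19 µL of 3 M sodium acetate, add 1 mL of cold absolute ethanol and chill at −20°C for an hour.
5. Spin for ten minutes at 4°C. Wash with 70% ethanol, let the pellet dry and take it up in 20 µL of water.
6. Clean it with the same volume of AMPure XP beads.
7. Test for amplification of a mycobacterial fragment of about 600 bp. This catches incompatible preparations that yield measurements miss, though some positive extracts may still fail.
8. Ask your partner for library concentration, fragment size, mapped fraction and depth. Request five million reads each, aiming for roughly 100×, and adjust afterwards.

If the pilot passes, process the remaining cultures. Calculate distances at well-covered positions, and report any failed sample as unresolved, since missing data cannot show that a resident lies outside the cluster.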